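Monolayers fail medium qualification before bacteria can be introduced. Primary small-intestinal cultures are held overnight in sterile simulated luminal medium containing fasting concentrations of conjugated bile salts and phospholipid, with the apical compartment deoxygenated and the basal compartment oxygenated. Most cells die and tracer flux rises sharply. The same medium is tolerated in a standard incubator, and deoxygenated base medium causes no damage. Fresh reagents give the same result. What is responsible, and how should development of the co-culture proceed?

The likeliest cause is combined bile and hypoxic stress, but sterile qualification may be rejecting a medium that works in co-culture. In static, apically hypoxic cultures, commensals can protect against fasting bile concentrations, while bile restrains their growth and the damage they cause. This may vary with donor and community, so test it with bacteria now.

Titrate bile at 0, 1, 2, 3 and 4 mM, with and without a low inoculum (about 10^5 CFU/mL), under the final gas conditions and with any immune cells present. Hold the phospholipid ratio constant and read at 4 hours and overnight. Accept the concentration nearest fasting level whose inoculated wells keep viability above 90% and tracer flux near the sterile, bile-free hypoxic control in three runs. Bile-only and bacteria-only wells need not pass. Check bacterial counts and pH, since less bile may permit overgrowth, and acidification and deconjugation can narrow the margin.

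If inoculated wells also fail, three possibilities can be separated on one plate:

- Oxygen delivery may be inadequate if complete medium becomes harmless in the same apparatus gassed with air at matched CO2. Measure oxygen near the membrane, stir or perfuse the basal medium, and maintain basal glucose.
- Deoxygenation has altered the medium if a treated aliquot remains toxic after re-aeration. Sparging can cause foaming and change the bile to phospholipid ratio, so equilibrate passively instead.
- Gassing has increased bile toxicity if pH or volume falls during exposure. Acidity promotes entry of glycine conjugates, and evaporation concentrates them. Humidify the gas and buffer to pH 6.8 to 7.0, measured under working conditions.

If no useful concentration passes with bacteria present, try taurocholate as the sole bile salt, or co-culture overnight without bile, watching for overgrowth, and add it for the final two hours.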